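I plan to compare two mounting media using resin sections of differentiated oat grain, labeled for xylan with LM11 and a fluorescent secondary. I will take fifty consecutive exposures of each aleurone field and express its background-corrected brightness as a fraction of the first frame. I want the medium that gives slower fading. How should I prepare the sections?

Most people would worry about uneven staining between slides, but dividing by each field's first frame takes care of that.

A subtler issue is that binding counts only uncovered sites, which deceives whenever brightness is read as amount. Lipids spotted on a membrane can seem not to bind a protein, possibly because blocker applied earlier lies over them. In your grain, three or four layers under the aleurone look empty even after arabinofuranosidase, yet label strongly after urea and NaOH, probably through acetyl removal. A distribution map would need that treatment.

Some of your xylan will be hidden too, but you are timing the fading of dye that has already bound. Unlabeled xylan contributes to neither the first frame nor the last, so it cannot change which medium wins. Block in 1% BSA for 30 minutes, label as you normally would, and illuminate both sets identically.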